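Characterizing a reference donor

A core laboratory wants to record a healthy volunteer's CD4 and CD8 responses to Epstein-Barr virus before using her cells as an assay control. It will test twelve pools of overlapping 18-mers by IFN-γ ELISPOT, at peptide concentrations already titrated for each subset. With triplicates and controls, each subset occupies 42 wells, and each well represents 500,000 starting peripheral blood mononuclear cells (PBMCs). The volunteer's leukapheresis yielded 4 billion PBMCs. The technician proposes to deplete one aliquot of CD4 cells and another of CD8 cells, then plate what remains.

Paired depletions become a problem when the blood sample limits the number of wells, because half of each subset is discarded with the beads. In that circumstance, one anti-CD8 separation can serve both assays, with the bead-bound cells plated for the CD8 response and the unbound cells for the CD4 response.

Here, each assay requires 42 × 500,000, or 21 million, starting cells. The two together consume about 1% of the collection. Halving that figure would change nothing the laboratory can measure, and adopting a new format would require its own validation. The technician's proposal is therefore the right one.

Take two aliquots of 21 million PBMCs, with a little extra for pipetting. Treat one with anti-CD4 beads and the other with anti-CD8 beads, keep the unbound cells, and check the depletions by flow cytometry. Resuspend each at 5 million starting cells per ml, dispense 100 µl per well, and add peptide at the concentration established for that subset. After 24 hours, read the CD8 response from the CD4-depleted wells and the CD4 response from the CD8-depleted wells.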